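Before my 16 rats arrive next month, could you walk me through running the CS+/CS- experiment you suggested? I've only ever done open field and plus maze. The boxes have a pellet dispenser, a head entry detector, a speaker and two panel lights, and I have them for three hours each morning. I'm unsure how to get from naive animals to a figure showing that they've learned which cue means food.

Allow a week for settling and handling, then restrict to about 90% of free-feeding weight under your approved protocol, offering some pellets at home. Give two magazine sessions of 30 pellets, roughly one a minute.

Train daily for 10 to 12 days with tone and white noise (or tone and light if your speaker can't do both), counterbalancing which is rewarded. Shuffle 15 trials of each 10 second cue, with variable gaps averaging 60 seconds, delivering a pellet as CS+ ends. That takes 35 minutes, so four squads fit.

Rats show learning in different measures, so plot magazine entries, percent time (both minus the preceding 10 seconds) and first-entry latency (10 seconds if none) for each cue across days. Diverging curves show learning, tested by cue by day repeated measures ANOVAs. Report all three. For an additional summary, z-score the raw measures across each rat's trials and take that rat's first principal component, signed toward stronger approach. Test the program beforehand, making sure it timestamps entries and exits and scoring stops before pellet delivery.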